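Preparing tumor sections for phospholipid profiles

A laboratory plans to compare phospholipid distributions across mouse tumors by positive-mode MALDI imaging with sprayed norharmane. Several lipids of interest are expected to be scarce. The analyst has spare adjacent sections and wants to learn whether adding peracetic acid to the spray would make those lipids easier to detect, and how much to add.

Most analysts would first try 1, 10 and 100 mM. Such spacing can conceal a benefit: for salicylate on mouse liver and kidney in negative mode, 5 mM improves signal, although 1 mM does little and 10 mM forfeits the gain.

Whether positive-mode phospholipids benefit or suffer remains an open question. Spray adjacent sections with 0, 2, 3.5, 5 and 7 mM, in independent replicates, and compare raw lipid intensities in matched regions. Adopt the lowest dose that delivers the full reproducible gain, or retain plain norharmane if none outperforms it.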